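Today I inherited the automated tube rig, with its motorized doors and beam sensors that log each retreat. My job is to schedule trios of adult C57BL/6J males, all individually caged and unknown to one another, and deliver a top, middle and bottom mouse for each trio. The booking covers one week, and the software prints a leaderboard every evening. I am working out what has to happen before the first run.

Sensors won't give these strangers a relationship. If they meet only inside the rig, I should expect the leaderboard to reshuffle all week. I'll postpone the booking and first have each male intrude on both opponents' home cages, for 30 to 60 minutes per visit. I'll divide each male's defensive time by the pair's total. A larger share should predict lower rank, which attacks and matched weights are unlikely to do. Other labs report mixed results, so I'll compare my logs with simulated coin flips and require four round robins with unchanged ranks.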